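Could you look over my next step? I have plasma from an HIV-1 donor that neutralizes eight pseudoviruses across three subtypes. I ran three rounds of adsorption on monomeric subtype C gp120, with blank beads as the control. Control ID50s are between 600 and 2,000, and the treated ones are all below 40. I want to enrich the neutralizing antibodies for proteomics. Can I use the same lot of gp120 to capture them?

Go ahead and capture them with that lot. Adsorption misleads when activity stays behind and someone concludes that the N332 supersite is uninvolved. Up to about half of N332-dependent broad plasmas can behave that way, although findings vary between labs. Your titers collapsed against every virus, so your protein plainly binds the antibodies you want. Load the plasma, wash, elute, and confirm that the eluate neutralizes. Should you later want to name the epitope, check the adsorption against single and double glycan knockouts in four or more strains.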